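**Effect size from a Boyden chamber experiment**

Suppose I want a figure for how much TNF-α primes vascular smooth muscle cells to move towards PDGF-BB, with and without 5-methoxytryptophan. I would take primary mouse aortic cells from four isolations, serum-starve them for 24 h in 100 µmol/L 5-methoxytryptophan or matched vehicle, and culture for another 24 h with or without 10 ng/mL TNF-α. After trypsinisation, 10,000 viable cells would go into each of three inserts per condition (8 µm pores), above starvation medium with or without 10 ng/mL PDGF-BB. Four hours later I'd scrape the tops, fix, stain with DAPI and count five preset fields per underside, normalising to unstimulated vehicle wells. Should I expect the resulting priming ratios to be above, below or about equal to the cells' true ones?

The underside count depends on how many competent cells are loaded and what fraction of them cross. If 5-methoxytryptophan, alone or with TNF-α, killed cells, could that pass for reduced migration? Cells lost during pretreatment are washed away or excluded when you count, and every insert receives 10,000 viable cells. To bias the ratio appreciably, a sizeable share would have to score as viable and then fail within four hours, in one group particularly. That is unlikely, since this TNF-α dose does not ordinarily kill smooth muscle cells on its own, and nothing here points to delayed toxicity from the compound.

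Four hours is also too short for division to inflate counts in starved cells. Trypsinisation, scraping and field selection are common to all groups, so proportional losses cancel, as does the shared normalising value when you divide TNF-α-treated by untreated responses. Preset fields and triplicate inserts leave mainly random scatter, which you can estimate across the four isolations.

Expect the priming ratios to be about equal to the true ones, both with and without 5-methoxytryptophan.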